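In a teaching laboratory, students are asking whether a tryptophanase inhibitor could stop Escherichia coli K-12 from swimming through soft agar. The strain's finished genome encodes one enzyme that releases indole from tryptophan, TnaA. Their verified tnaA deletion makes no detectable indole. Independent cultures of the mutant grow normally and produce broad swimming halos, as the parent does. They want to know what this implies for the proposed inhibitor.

Start from what each intervention removes. Write total product as P = p₁ + … + pₙ, with one term for each enzyme that makes it. A deletion removes one term, whereas an ideal inhibitor of all the enzymes removes every term.

When n exceeds one, these interventions can differ. Deleting the largest contributor depletes the product while leaving a small contributor that may control the behavior. The PPK1 pair in Acinetobacter baumannii can divide polyphosphate supply and biofilm control in this way. Support varies between labs, so check the number of enzymes before assuming it applies.

Here n equals one. Deleting tnaA and completely inhibiting TnaA remove the same activity, so the usual reading holds.

The students should divide mean mutant halo diameter by mean parent diameter and calculate a confidence interval from their independent cultures. That ratio estimates the swimming left after complete, selective inhibition. Since the mutant still swims well, they can reject TnaA as a target for stopping swimming under these conditions, with no further knockouts.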